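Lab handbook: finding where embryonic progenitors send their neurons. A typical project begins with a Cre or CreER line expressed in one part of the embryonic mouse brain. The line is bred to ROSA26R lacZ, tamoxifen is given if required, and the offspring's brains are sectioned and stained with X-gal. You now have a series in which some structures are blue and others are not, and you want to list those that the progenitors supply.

A neuron turns blue only if the reporter recombined in its lineage and is still expressed at collection. An unstained structure may therefore contain descendants.

1. Examine recombination first, because ROSA26R labels most adult forebrain neurons given a suitable driver. Confirm that Cre acts before the relevant neurons are born. Remove any neomycin cassette from the driver, since it can weaken labeling. For CreER, try pulses on successive days, as each marks cells roughly 12 to 48 hours later.

2. When a claim rests on absence, breed the driver separately to ROSA26R and to a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ. ROSA26R appears to miss some neurons in Fgf8-CreER and Fgf17-CreER lineages, even before birth, for unknown reasons. Labs disagree and the evidence is qualitative, so test your own lineage unless your reporter is already validated for those neurons at that age. Keep ROSA26R for locating progenitors, which Tau misses.

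3. Match tamoxifen treatment, section levels and age, for example E18.5, so that only the reporter differs. Label found with Tau alone points to a ROSA26R false negative. Follow Tau animals to about six weeks after birth, when mature subtypes can be identified.

4. Co-stain for subtype markers, because sparse label can include most of a rare subtype. Divide double-positive cells by reporter-positive cells for the lineage's composition, and by marker-positive cells for its labeled share of the subtype. The highest shares give a rough lower bound on recombination efficiency.

5. Investigate surprising label with no-tamoxifen controls, which reveal leak, and Cre in situ hybridization, which reveals other sites of expression.

6. If you have only ROSA26R, list stained structures as receiving cells. For the rest, write "no contribution detected with this driver, timing and reporter." Do not adjust counts for missed neurons, because no correction factor is established.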